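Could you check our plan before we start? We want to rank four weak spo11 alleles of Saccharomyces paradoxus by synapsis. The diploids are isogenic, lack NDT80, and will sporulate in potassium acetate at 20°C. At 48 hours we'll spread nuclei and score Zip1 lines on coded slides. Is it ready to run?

Not quite, because you read a running process once, very late. Given long enough, laggards catch up. Transcripts that are initially held back by a protein synthesis inhibitor can later reach normal levels, and so be mistaken for ones that need no new protein.

Your prophase arrest may give weak alleles a similar chance. In S. cerevisiae, long ndt80 arrest brings some severe hypomorphs to synapsis in nearly every nucleus, probably through continued DNA breakage, yet barely helps others. Even their order can change, and I suspect the same in your species.

Use NDT80 diploids, find each strain's prophase peak with a time course, and score at least 100 Red1-positive nuclei then. An arrested set run alongside would test my suspicion.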